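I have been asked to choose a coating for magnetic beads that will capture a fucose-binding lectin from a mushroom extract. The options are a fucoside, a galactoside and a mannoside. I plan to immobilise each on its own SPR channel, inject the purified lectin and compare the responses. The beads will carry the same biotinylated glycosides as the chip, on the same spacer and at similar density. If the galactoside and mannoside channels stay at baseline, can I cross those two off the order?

What would a baseline trace tell me? It would say that the lectin doesn't hold that glycoside in that presentation. The trouble comes when someone stretches this to the free sugar. The lectin PHL ignores tethered galactoside because its galactose pockets bury the oxygen used for attachment, yet it binds free galactose about as well as fucose. Competition against fucose misses this too, since the pockets are separate. If I were picking a soluble sugar as an inert control, I would book the calorimeter.

But my beads will carry the very conjugates that are on the chip, spacer included. A pocket that can take only the free sugar would capture nothing on a bead either. The tethered assay asks my actual question, so I can run it in the ordinary way.

First, I'll load the three conjugates to comparable levels on streptavidin channels and keep a fourth channel, carrying only the biotinylated spacer, as the reference.

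Second, I'll prepare a dilution series of the lectin in the buffer we intend to use for capture, covering the concentration I expect in the extract.

Third, I'll inject the series over all four channels, with buffer blanks in between. I'll regenerate the surface after each injection and repeat one concentration at the end to see that it still responds as before.

Fourth, I'll subtract the reference and blank traces. The fucoside channel doubles as my evidence that the protein is active.

Fifth, I'll compare how much lectin each surface collects and how much remains after a buffer flow as long as our bead washes.

I'll record a flat channel as "no binding to this immobilised glycoside" and cross that coating off without further experiments. Then I'll order the one that retains the most lectin through the wash.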